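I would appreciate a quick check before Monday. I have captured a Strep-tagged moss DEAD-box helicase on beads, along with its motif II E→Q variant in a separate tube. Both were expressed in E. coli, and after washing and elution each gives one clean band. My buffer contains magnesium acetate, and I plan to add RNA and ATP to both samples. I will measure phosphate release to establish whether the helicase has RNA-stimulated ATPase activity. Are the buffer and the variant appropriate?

Yes, both are appropriate. They would need more thought if you were trying to recover transient protein partners from a lysate. There, ATP turnover can release partners and E→Q can weaken their binding, so you would start with wild type and compare EDTA against magnesium with and without nucleotide. Your readout is phosphate released by purified protein. You have no partners to preserve, and turnover is exactly what you want.

Keep the magnesium, because hydrolysis requires it. Set up equal concentrations of wild type and variant, each with and without RNA, and include matching blanks without enzyme. Start the reactions with ATP and sample several times while phosphate accumulates linearly. Subtract the blank, fit the slope, and divide by enzyme concentration to obtain the turnover rate.

The wild-type rate with RNA divided by its rate without RNA gives the stimulation. The variant is the usual catalytic control and should show little activity. If it approaches wild type, check for a contaminating ATPase. You can go ahead on Monday as planned.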